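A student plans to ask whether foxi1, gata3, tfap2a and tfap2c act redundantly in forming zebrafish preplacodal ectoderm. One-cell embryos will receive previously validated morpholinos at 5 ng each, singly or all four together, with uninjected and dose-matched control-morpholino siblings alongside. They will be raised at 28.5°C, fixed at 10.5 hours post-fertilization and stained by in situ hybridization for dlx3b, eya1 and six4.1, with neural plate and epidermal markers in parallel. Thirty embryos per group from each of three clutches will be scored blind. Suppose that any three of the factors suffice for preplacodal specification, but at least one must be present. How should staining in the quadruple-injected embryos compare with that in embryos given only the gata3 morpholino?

Morpholinos block translation or splicing of their target transcripts, so each removes most of one factor's activity. With redundant factors, a phenotype appears only when too little shared activity remains. Knocking down gata3 leaves foxi1, tfap2a and tfap2c, which suffice under the stated assumption, whereas knocking down all four leaves none to do the job.

Could the combined 20 ng erase staining simply by damaging the ectoderm? That would require injury severe enough to eliminate the preplacodal domain by 10.5 hours, which is unlikely with validated morpholinos at 5 ng each. The dose-matched control would reveal an effect of total load, and the neural plate and epidermal markers would reveal general tissue loss, so toxicity gives no reason to change the prediction.

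Quadruple-injected embryos should show absent or severely reduced preplacodal dlx3b, eya1 and six4.1 staining. Embryos given only the gata3 morpholino should retain an essentially normal horseshoe of staining around the anterior neural plate, like their control siblings. That contrast, repeated across the three clutches, is the pattern expected from redundancy.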